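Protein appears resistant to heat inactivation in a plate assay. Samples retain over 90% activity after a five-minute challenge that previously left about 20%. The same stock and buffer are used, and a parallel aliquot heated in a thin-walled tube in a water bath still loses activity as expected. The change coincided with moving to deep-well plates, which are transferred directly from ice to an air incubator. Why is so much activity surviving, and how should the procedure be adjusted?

The samples almost certainly never reach the challenge temperature. Air transfers heat far more slowly than water, and an ice-cold deep-well plate has thick, insulating walls and considerable thermal mass. It can take tens of minutes to equilibrate, so five minutes is spent just warming up. The water bath control shows that the protein is as heat sensitive as before.

The best fix is to do the challenge in a thin-walled PCR plate. Transfer 25 to 50 µL per well, seal it, and place it in a thermocycler already at temperature, with the heated lid on. After five minutes, cool it to 4 °C or move it to a metal block on ice. Spin down any condensate and assay after a consistent interval, since some proteins regain activity on standing.

If you need the deep-well format, use a circulating water bath with the water above the sample level and no air trapped beneath the plate, or a heating block shaped to fit the wells. Both still have a lag, so measure it and recalibrate the exposure. Another option, if the assay tolerates dilution, is to add one volume of sample to 10 to 20 volumes of preheated buffer, although lower protein concentration can itself change stability. Simply extending the time in air is a poor substitute because edge wells heat faster than central ones.

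To confirm the cause, put a fine thermocouple into a central and a corner well of a buffer-filled plate and follow the current procedure. Repeat with the new setup, then run a time course at 0, 2, 5, 10 and 20 minutes alongside the tube control, choosing the time that leaves about 20% activity. If protection persists with matched temperature profiles, check whether the new format also changed sample volume or protein concentration.

Include unheated and heated reference wells on every plate, and repeat any measurements made in the air incubator, as apparently stable samples may be false positives.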